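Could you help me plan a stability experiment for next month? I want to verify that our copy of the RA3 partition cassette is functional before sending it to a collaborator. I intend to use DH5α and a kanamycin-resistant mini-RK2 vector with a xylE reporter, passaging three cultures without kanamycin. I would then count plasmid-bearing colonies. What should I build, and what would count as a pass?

Build it with lacIq on the vector and one symmetric lac operator at either end of the full cassette. Don't skip lacIq, because a good RA3 cassette with just the operators behaves much like no insert. You would see about 10% retention after 20 generations, when lacIq would give you roughly two thirds.

Position the origin, replication genes, kanamycin marker and xylE outside the flanked region, and keep your broth free of IPTG.

Make an otherwise identical vector without the cassette, and check that it drops out fast. DH5α can hold mini-RK2 almost perfectly. If yours persists, switch to a trimmed backbone that combines a weakened trfA promoter with korA and korB but lacks incC.

Plate both strains nonselectively when you withdraw kanamycin, then 20 and 40 generations later. Spray with 10 mM catechol and record the yellow fraction. If the empty vector is mostly gone by generation 20 while most colonies keep your construct, pass the cassette and send it.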